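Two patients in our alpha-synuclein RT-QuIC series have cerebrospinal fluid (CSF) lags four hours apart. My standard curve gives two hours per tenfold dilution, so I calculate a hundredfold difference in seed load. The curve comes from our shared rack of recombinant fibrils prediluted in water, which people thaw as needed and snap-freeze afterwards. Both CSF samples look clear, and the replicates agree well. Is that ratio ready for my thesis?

Not yet, because both the slope and the gap could mislead you.

Begin with the shared rack. Water-diluted fibrils can gain activity from one freeze-thaw and more from several. The lowest concentrations gain most, flattening the curve. Your ratio is 10^(gap/b), where b is hours per tenfold dilution, so a flattened curve inflates it. If b were really four hours, your hundredfold would become tenfold. Recombinant fibrils in CSF show no clear freezing effect. Support for all this is limited, and it cannot be assumed for patient seeds.

Thaw an unused concentrated aliquot and make new series in water and seed-negative CSF. Run both beside the rack, with replicates and unseeded wells. The water comparison reveals any drift, and the CSF series becomes your calibration.

Then spike a fixed dose into negative CSF from several donors, alongside water. Whether CSF speeds or slows seeding varies between laboratories, and donor differences alone can span hours, potentially explaining your whole gap. Check red cell counts too, because invisible blood can add hours.

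Present any remaining difference as approximate, with the donor spread beside it.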